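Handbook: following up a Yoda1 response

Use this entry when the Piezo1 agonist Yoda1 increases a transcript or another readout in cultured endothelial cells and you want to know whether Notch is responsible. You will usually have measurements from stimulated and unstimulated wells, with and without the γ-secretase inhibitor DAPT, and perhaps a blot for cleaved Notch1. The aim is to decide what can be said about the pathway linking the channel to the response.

DAPT at 10 µM can reduce the calcium entry evoked by Yoda1 by about 30%. Treated cells may therefore have both a weaker stimulus and blocked Notch cleavage, so losing a quarter or a third of a response is inconclusive. Near-complete loss is harder to explain through calcium. Steps 2 and 3 matter most.

1. **Confirm pathway blockade.** Test vehicle and each inhibitor with and without Yoda1. Measure cleaved Notch1 at 30 minutes and transcripts at two hours, including HES1, HEY1 and DLL4 as positive controls. Normalise to the shared vehicle group, because inhibited baselines can approach background.

2. **Measure calcium with inhibitor present.** The 30% estimate has thin support from one cell type, so obtain your own using identical doses and timing. Load parallel wells with 2 µM fura-2-AM for one hour, wash for 30 minutes, record 60 seconds of baseline and add Yoda1. Integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response. Subtract the matching Yoda1-free control. Fractional loss equals 1 − (inhibitor area / vehicle area).

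3. **Corroborate with 5 µM GI254023X.** This ADAM10 inhibitor can suppress Notch1 cleavage without detectably altering calcium entry, which separates the two explanations. Include it in steps 1 and 2.

4. **Knock down NOTCH1 before naming the receptor.** Both proteases cut other proteins. Check calcium after knockdown as well.

5. **Do not subtract percentages.** Outputs need not track calcium linearly. You can lower Yoda1 until calcium matches the DAPT condition and then compare induction, although this control is unvalidated.

6. **Base the conclusion on treatments that spare calcium.** If they reduce the response, infer pathway dependence. If they block cleavage but only DAPT reduces the response, suspect the upstream effect. If a modest DAPT effect is all you have, state that reduced calcium entry could account for it.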